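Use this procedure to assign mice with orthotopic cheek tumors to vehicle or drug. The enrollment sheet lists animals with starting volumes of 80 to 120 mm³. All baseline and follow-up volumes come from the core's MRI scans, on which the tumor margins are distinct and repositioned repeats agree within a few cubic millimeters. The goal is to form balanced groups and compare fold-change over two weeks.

A starting value near 100 mm³ is misleading when it comes from calipers on a cheek, because the jaws take in muscle and may enclose hardly any tumor. The values on this sheet describe the imaged tumor itself and are far larger than the repeat error. Follow the standard procedure.

1. Accept the listed animals that meet the usual health criteria, because their volumes represent established tumors.
2. Sort them by starting volume and pair neighbors, so that each pair carries a similar burden.
3. Randomly assign one member of each pair to drug and the other to vehicle, which keeps personal choice out of allocation.
4. Keep the scan settings unchanged and the analyst blind to treatment, so that both groups and both dates are assessed alike.
5. Divide each day 14 volume by that animal's baseline. The ratio is meaningful because the denominator is well measured.
6. Compare log ratios between groups, since growth is multiplicative, and show absolute volumes alongside them so that readers can judge tumor burden.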